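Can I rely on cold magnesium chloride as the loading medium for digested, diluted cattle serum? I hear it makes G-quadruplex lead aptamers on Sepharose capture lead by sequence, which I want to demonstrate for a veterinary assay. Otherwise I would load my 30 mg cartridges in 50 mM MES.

In MES, control DNA also captures lead, and cadmium and cobalt are not separated. Magnesium chloride fixes both problems in clean solution, although copper still co-elutes. Recovery largely survives in diluted serum digests, but selectivity there needs your own check.

Condition, load and wash (5 × 1 mL) in 5 mM MgCl₂ alone, pH 6.0, at 4 °C. Elute with room-temperature 1 mM EDTA, pH 6.0 (3 × 250 µL, seven minutes each). Run spiked and unspiked digest on aptamer and poly-T. Proceed if spike recovery reaches about 70–80%, with competitors and poly-T lead under about 15%.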